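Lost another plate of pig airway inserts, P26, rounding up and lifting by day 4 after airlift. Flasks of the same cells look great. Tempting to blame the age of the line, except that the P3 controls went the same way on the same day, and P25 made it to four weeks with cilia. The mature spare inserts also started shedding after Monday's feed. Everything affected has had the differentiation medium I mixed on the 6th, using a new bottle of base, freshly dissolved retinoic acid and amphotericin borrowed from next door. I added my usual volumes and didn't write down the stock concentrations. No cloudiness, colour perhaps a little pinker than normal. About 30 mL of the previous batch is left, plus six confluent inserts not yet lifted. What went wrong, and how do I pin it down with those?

The medium from the 6th is almost certainly responsible, since passage number can't explain P3 and mature inserts failing too. My first suspect is the amphotericin. The usual solution is 250 µg/mL, but homemade stocks can be 10 to 40 times stronger, enough to damage epithelium at your usual volume.

Next is a retinoic acid dilution error, which could also mean excess solvent. Most recipes use about 50 nM. Third is the base: pinker medium suggests higher pH, and the wrong formulation could mean different bicarbonate or too little calcium.

Today, read next door's label, reconstruct the retinoic acid calculation and compare the base bottles. Equilibrate a little of each batch in the incubator for a few hours, then check pH and, if possible, osmolality (roughly 280 to 320 mOsm/kg).

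Unless that settles it, airlift the six inserts as follows:

- Give one the old batch and one the suspect batch.
- Give two the old batch plus borrowed amphotericin at your usual volume.
- Give two the old batch plus new retinoic acid at your usual volume.

Doubling a correct dose of either should be tolerated, so lifting by day 4 or 5 identifies the bad stock. If only the suspect batch fails, look to the base or a mixing error. For 12 mm inserts at 1 mL per feed, three feeds use 15 mL of old medium. If yours are larger, use one insert per spike.

Rinse any mature inserts worth saving and move them onto the remaining old medium now. Meanwhile, make a replacement with a different bottle of base, verified retinoic acid and no amphotericin, which established cultures don't need. If that also fails while the old batch works, replace the remaining supplements.

Keep the P26 flasks and seed more inserts now. You can check retinoic acid by absorbance in ethanol: 10 µM reads about 0.45 at 350 nm in a 1 cm cuvette.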